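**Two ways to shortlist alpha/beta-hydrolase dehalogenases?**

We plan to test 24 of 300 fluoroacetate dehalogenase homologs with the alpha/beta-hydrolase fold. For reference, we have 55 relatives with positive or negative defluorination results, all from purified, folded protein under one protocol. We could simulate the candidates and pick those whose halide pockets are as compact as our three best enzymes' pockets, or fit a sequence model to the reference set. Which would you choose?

**Best answer**

People will ask whether your negatives are merely expression failures, but using purified, folded protein answers that.

The larger issue is that your first option treats one feature of a few successes as the reason for their success. Failures may share that feature, and the differences that count may lie in regions you never measure. Selecting on it then narrows the collection without enriching it.

This happens in the HAD-fold haloacid dehalogenases. Their simulated pocket compactness doesn't separate defluorinators from nondefluorinators, and neither do clades. Residues outside the active site, notably at the C-terminus, help set specificity, and a full-length sequence classifier is the better-supported ranking tool, although lightly validated. Your enzymes have a different fold, so neither that model nor the importance of the tail can be carried over. Still, I would suspect that matching three favourite pockets could throw away active homologs.

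I'd start with your own sequence model and let the reference set settle it. Align everything with a structure-aware method, retain both ends, one-hot encode the variable columns and train a random forest. Withhold whole sequence clusters and compare its predictions with those from the nearest assayed homolog. If you still want the pocket score, make it pass the same test, including negatives and with its cutoff fixed beforehand. Use whichever predicts withheld enzymes well to choose about 20 diverse high scorers and four lower ones. If nothing does, spread all 24 across the clusters.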